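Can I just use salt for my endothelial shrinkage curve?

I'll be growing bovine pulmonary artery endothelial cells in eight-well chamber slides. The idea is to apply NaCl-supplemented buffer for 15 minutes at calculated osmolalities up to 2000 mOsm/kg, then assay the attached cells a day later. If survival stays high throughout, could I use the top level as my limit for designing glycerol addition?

A curve like yours records survival after a particular solute has pulled water from the cells. With these cells attached, 15 minutes in sucrose leaves fewer viable than NaCl at the same calculated osmolality, so salt alone can mislead. Not all labs get the same result, so check yours. Run both at 2000 and 2500 mOsm/kg, matched by osmometer, with identically washed isotonic controls. If next-day yields agree, keep using salt over that range. If they don't, place your limit below where the more damaging solute cuts survival, and confirm it with your complete glycerol protocol.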